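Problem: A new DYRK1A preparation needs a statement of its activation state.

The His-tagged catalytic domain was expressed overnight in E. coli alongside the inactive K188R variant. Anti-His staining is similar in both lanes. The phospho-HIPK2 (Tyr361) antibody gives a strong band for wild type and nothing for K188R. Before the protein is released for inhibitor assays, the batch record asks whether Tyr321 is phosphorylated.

Interpretation: This result supports tyrosine autophosphorylation and folding into an active form. It cannot identify Tyr321, because K188R removes autophosphorylation at all sites. Despite the similar epitope and its published use, this antibody also binds DYRK1A-Y321F from bacteria, probably at other phosphotyrosines. That evidence is qualitative, and how much wild-type signal comes from elsewhere is unknown.

Action: Prepare wild type, K188R and Y321F under identical conditions. Screen candidate antibodies on all three, including a general phosphotyrosine antibody. Normalize to anti-His with K188R as background, skipping lanes where His is barely detectable.

Accept an antibody as site-specific only if it misses Y321F while that mutant still autophosphorylates elsewhere. Never calculate occupancy as wild type minus Y321F, since the substitution can change activity. If no antibody passes and the record requires the residue, map it by tandem mass spectrometry.

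Interim entry: "Phospho-HIPK2 (Tyr361) antibody detects wild type but not equally loaded K188R, indicating tyrosine autophosphorylation. The residue was not determined." Cite the independent mapping of Tyr321 separately.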